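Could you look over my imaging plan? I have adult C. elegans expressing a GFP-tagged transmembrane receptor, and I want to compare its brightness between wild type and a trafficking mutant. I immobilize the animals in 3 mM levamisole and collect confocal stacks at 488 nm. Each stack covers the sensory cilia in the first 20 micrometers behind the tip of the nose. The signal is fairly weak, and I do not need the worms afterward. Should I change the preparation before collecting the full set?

Keep your live preparation. Weak GFP in adult worms becomes troublesome when it lies in or near the intestine, where autofluorescent granules can overwhelm it. In that setting, a brief fixation in 95°C water can clear the background while generally sparing membrane-anchored tags.

Your stacks cover only the tip of the nose. The intestine starts behind the pharynx, well outside that field, so its granules are not obscuring your receptor. Heating would offer no benefit and would add a treatment whose effects on the cilia you would have to validate.

Mount age-matched animals in levamisole as planned, and keep their time on the pad similar. Choose settings that avoid saturation in the brighter genotype, then hold laser power, gain and slice spacing constant. Image both genotypes in each session, along with a few untagged animals to establish the local baseline. Outline the cilia by a consistent rule, subtract nearby background, and compare the genotypes with one value per animal. If the signal is noisy, try modest line averaging while watching for bleaching.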